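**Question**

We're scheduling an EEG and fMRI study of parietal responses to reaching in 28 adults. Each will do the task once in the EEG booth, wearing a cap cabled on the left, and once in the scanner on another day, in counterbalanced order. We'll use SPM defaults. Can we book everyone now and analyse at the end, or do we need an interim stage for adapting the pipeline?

**Best answer**

Practice effects are the first worry, but counterbalancing spreads them across both methods. The other possible issue is trusting a preset cutoff in circumstances that make real cases score unusually low. A pocket-finding cutoff from soluble proteins, for example, misses real receptor pockets, probably because other sites compete for its simulated probes.

In simultaneous recordings, EEG equipment, probably the cables, can darken cortex below SPM's mask threshold of 80% of global mean intensity. A missing cluster may then never have been tested, and masks and mean images need checking so that coverage can be restored.

That requires the equipment to be on the head during imaging. Yours stays in the booth, so it can't darken anything. Book all 28, keep your ordinary fMRI quality control, and fit the default models at the end.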